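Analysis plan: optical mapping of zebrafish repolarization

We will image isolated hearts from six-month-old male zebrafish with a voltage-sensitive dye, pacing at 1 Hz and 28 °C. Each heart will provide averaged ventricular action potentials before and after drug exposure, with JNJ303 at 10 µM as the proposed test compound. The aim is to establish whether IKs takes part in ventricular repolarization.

A quick analysis would label any JNJ303 prolongation as IKs and could credit the wrong current. This concentration lengthens zebrafish action potentials while leaving expressed zebrafish Kv7.1/KCNE1 almost unblocked.

Our primary test will therefore use 100 µM chromanol 293B, added after 30 minutes of 10 µM E4031 to block IKr. E4031 will stay in the bath, and the recording just before chromanol will serve as baseline. E4031-only and chromanol-only hearts will follow the same schedule.

At 10, 20 and 30 minutes we will extract durations at 25% and 80% repolarization, and calculate percentage APD80 prolongation and phase 3 (APD80 minus APD25). We anticipate that E4031 will about double chromanol's small effect. That pattern is statistically unconfirmed, so we will treat it as supporting evidence. A null result will not be read as absence of IKs.

We will attribute prolongation to IKs only if it increases under E4031, lies mainly in phase 3 and occurs at a concentration that blocks the expressed zebrafish channel. Any other prolongation will be reported without an assigned current.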